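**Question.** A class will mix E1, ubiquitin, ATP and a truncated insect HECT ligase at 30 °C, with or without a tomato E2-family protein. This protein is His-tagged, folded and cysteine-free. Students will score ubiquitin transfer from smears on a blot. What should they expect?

**Model answer.** The tubes differ by an entire molecule, so any influence it has will be read as its supposed function. Similarly, even irrelevant proteins expressed in fly clock cells can shift daily activity, possibly through the burden of making them.

Without cysteine, the tomato protein cannot form a ubiquitin thioester, but a blank lane isn't guaranteed. Truncated human GST-HUWE1 can give a smear with such a variant and none without. If the untested insect ligase behaves likewise, students will score transfer falsely.

With this ligase, an E2-dependent smear alone would not establish transfer. The class should test charging without ligase, expecting no reducible 8.5 kDa shift here. They should add a genuine E2 and its folded cysteine-to-alanine mutant at equal concentrations, and score transfer only where a thioester forms and the smear requires that cysteine.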